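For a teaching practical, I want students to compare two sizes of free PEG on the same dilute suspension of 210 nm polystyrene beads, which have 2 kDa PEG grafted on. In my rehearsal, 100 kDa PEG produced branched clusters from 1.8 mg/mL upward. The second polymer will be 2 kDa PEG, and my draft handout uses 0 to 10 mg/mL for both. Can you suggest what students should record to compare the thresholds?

Give the two polymers separate concentration ranges first, or students will probably record no change with the small one. A reasonable starting estimate for 2 kDa PEG on these beads is 40–50 times the 100 kDa threshold by mass, or 72–90 mg/mL. Simple theory predicts a modest shift because it treats the beads as hard, whereas their soft coating may both admit short chains and mask the attraction they create.

Supply the short PEG at 300 mg/mL, and have students mix its dilutions with equal volumes of beads to reach 0, 40, 60, 80, 100, 125 and 150 mg/mL. Match the final bead concentration to your rehearsal and work near 20 °C.

They should record sediment for the short polymer, which should appear quickly, and then show that dilution below onset reverses it. For the long polymer, prepare microscope samples days ahead, because those clusters develop slowly and may not settle.

Evidence for this ratio is sparse. Try the series before printing the handout, narrowing it around onset or raising it if necessary.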